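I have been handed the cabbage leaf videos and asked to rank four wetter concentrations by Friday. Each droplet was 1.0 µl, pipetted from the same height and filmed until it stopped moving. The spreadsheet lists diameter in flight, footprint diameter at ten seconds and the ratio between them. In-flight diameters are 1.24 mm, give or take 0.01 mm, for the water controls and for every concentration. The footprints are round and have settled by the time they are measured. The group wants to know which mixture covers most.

My first move would be to rank by the spreading factor, β = D/D₀, which is already in the last column. Does anything here make that unsafe?

It goes wrong when pipetting traps air in surfactant droplets. The stronger mixtures then tend to look larger in flight, and the swollen denominator can lower β even as the footprint grows. In that case I would rank by area and normalise by a diameter calculated from volume.

For 1.0 µl, that diameter is (6V/π)^(1/3) = 1.24 mm. This is just what the camera recorded at every concentration, with the same scatter as water. So D₀ represents the liquid, and all four mixtures are being divided by the same number. With round footprints, β and area will put them in the same order.

I will use the ratios as they stand. For Friday I need mean β with a confidence interval for each concentration, the change from each concentration to the next, and a sentence saying that the ranking applies to this droplet size and release height.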